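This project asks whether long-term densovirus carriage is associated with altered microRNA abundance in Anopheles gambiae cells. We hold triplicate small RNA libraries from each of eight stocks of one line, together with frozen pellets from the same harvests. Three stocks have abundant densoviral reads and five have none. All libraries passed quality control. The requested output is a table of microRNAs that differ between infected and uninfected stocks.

Group assignment will be settled before any model is fitted, and it will rest on direct testing of the pellets. An infected stock can lack viral small RNAs entirely, so grouping by reads could place carriers among the controls. The table might then describe differences in RNA processing between stocks that are all infected.

1. The five stocks without viral reads will start as undetermined.
2. All eight will undergo RT-PCR on random-primed cDNA for two densoviral regions and a ribosomal protein transcript, with positive, water and no-reverse-transcriptase controls. Untreated, DNase-treated and RNase-treated aliquots will distinguish transcripts from viral DNA.
3. Where reads are mainly antisense piRNAs from one segment, amplicons will lie outside it, since an integrated fragment could also amplify.
4. Confirmed positives will join the infected group regardless of read count. Only controlled negatives will serve as comparators, and discordant stocks will be retested.
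5. MicroRNA counts will be compared with stock as the unit of replication.

If every stock is positive, we will report that this collection cannot answer the question.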